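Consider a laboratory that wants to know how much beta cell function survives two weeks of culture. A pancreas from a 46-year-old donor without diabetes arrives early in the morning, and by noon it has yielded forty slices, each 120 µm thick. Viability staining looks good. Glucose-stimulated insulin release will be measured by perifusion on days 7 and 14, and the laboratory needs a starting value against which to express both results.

The starting value should be measured tomorrow. Cutting temporarily blunts the glucose response, probably through stress, and a few hours of washing do not appear to restore it. A run this afternoon would understate the donor and exaggerate the function retained later.

Rest the slices for about 24 hours in collagen- and fibronectin-coated dishes with a gas-permeable perfluorocarbon base, since submerged transwells risk starving the core of oxygen. Allow up to three slices and 1 mL of medium with protease inhibitors per 35 mm dish. Incubate in humidified air at 30 °C, feeding every 8–12 hours.

Next, shake them in 3 mM glucose Krebs buffer at 37 °C for 60–90 minutes. Flush three or four per chamber at 100 µL/min for 90 minutes, then collect one-minute fractions through 3 mM glucose, 16.7 mM glucose, low glucose and 30 mM KCl. Divide each fraction's insulin by the basal mean, and compare areas under these curves within the donor.

Evidence for this interval is limited. Running consecutive slices with and without the rest tests its benefit locally.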